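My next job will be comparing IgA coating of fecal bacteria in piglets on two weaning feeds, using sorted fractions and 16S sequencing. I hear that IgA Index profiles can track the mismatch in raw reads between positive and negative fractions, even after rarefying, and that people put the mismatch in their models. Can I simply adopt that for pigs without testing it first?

I can fit the term, but I can't assume it makes my answer better. The association is known in young children's flow-sorted stool, with V4 MiSeq reads and DADA2. Even there, depth may not be the cause, and adjusting is workable without having been shown to improve accuracy. For piglets, that tells me to check, and rarefying alone would leave me blind to it.

So I'll save rel_depth = log2(IgA+ reads / IgA− reads) before subsampling and plot it by feed and batch. If the feeds occupy nearly separate ranges, I'll have to call the comparison confounded. After rarefying and computing the indices, I'll test rel_depth and batch with PERMANOVA on Euclidean distances.

For each taxon I'll use index ~ feed + rel_depth + batch + farm + age + sex, controlling false discoveries. But a feed might really change coating and alter the read ratio along with it, in which case I'd be adjusting away biology. I'll run the test, fit the model with and without rel_depth, and hand over both sets of results.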